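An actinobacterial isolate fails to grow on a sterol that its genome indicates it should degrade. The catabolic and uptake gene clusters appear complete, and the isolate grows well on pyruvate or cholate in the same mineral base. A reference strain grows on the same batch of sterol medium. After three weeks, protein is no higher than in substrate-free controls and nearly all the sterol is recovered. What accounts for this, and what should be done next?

The likeliest explanation is that this isolate cannot access the sterol as supplied. Some actinobacteria need no carrier, while others need methyl-beta-cyclodextrin or tyloxapol, and the two are not always interchangeable, for reasons that are unclear. The need depends on both strain and steroid, so neither the reference strain nor growth on cholate rules this out.

1. Vary delivery first. Try 0.5 mM sterol with no carrier, with about 1% methyl-beta-cyclodextrin and with 0.05 to 0.5% tyloxapol, each with a matching sterol-free control. Check on pyruvate that the isolate tolerates each carrier.
2. The isolate may need a cosubstrate, or the pathway may not be induced. Supply sterol with 2 to 5 mM pyruvate, with and without each carrier, and measure sterol loss. If there is none, compare cyp125 and mce4 transcripts with and without sterol.
3. An apparently complete gene may be defective. Inspect the mce4 operon, its separately encoded ATPase MceG, the Cyp125 or Cyp142 hydroxylases and the initial ring-oxidizing enzyme for frameshifts or truncations. Confirm any defect by sequencing, then complement it.

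Run the carrier and pyruvate tests together, including uninoculated controls and extracting whole cultures. Reproducible net protein gain with sterol loss in any one condition without pyruvate establishes growth on the sterol. Add a flask with the corresponding 4-en-3-one, such as cholestenone for cholesterol, since growth on that implicates the initial ring oxidation if the sterol fails with both carriers. If the substrate is a plant sterol, test cholesterol too, because side-chain specificity may explain the failure.

Should everything remain negative, incubate a heavy inoculum for six to eight weeks to select adapted variants, or report that the pathway is predicted but utilization was not detected under the conditions tested.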